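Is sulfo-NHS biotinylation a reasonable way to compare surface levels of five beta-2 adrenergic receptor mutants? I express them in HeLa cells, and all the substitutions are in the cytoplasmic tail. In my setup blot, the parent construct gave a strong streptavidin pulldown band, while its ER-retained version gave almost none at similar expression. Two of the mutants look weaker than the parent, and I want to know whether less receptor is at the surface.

Yes, go ahead with biotinylation and read a reproducible drop as less surface receptor. The assay misleads when a protein lacks accessible extracellular lysines, or when mutations change their exposure. Your own parent construct labels well above its retained version, and substitutions in the cytoplasmic tail should leave those outside sites alone.

Label intact cells on ice, quench, lyse and capture on streptavidin. Divide each surface band by its input, check that a cytosolic protein stays out of the eluate, and compare with the parent across independent transfections.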